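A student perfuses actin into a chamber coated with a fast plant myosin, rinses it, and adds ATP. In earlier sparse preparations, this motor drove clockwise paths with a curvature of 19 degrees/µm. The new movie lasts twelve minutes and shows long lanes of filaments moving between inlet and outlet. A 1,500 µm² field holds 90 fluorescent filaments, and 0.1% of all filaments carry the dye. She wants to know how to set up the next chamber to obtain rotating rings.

The telling detail is that the lanes still follow the inlet-to-outlet axis, so the alignment imposed during filling has survived.

To see why, recover the population behind the image. If total density is ρ, field area is A and labelled fraction is f, the camera sees N = ρAf filaments. Hence ρ = 90/(1,500 × 0.001) = 60 per µm². The sparse-looking movie conceals a crowd.

Each filament tends to veer clockwise, but a ring closes only if filaments can leave their lane. Encounters with aligned neighbours apparently oppose that departure. Once there are enough collisions for coordinated movement, at around 5–20 filaments/µm², loading far more makes rings slower and rarer, even on unsaturated glass. A longer movie might still catch only lanes.

She should therefore cut surface density fourfold, to about 15, or 22–23 fluorescent filaments per field. About 2.4 µM unlabelled filamentous actin plus tracer is a starting recipe. She should retain the rinse, film for 15–20 minutes and count rings after minute ten, since early ones can dissolve. How much lower the density could go is unknown.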